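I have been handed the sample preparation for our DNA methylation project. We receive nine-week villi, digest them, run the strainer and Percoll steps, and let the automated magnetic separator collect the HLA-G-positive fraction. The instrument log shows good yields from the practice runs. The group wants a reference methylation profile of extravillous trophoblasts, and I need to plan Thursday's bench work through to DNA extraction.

What else will land in that tube? Digestion breaks off pieces of syncytiotrophoblast, which are faintly HLA-G-positive and can get through all three purification steps. Each brings several genomes, so a few could shift my methylation averages. I don't know how many our separator retains, so I'll look at some eluate with bright field and Hoechst. Then I'll spread the rest thinly in a dish and pipette away the big bodies whose nuclei share one cytoplasm. Only when a recount shows just small, single-nucleus cells will I add lysis buffer.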